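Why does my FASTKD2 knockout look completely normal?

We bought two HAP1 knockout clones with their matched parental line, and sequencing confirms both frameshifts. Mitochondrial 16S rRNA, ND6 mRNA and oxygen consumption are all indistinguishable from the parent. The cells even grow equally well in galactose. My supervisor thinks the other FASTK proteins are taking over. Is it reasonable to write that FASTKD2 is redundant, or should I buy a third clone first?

Best answer: First find out whether your parent makes FASTKD2. Some HAP1 stocks have no detectable mRNA or protein, although others appear to express it, and nobody knows how common either state is. A frameshift in a silent gene would give exactly your result, as would a third clone from that parent.

Test the parent for FASTKD2 and its five paralogs by RT-PCR and western blot. Run 143B alongside to prove that the FASTKD2 assays work. Blot a mitochondrial fraction as well as total lysate, and include a mitochondrial loading control.

If 143B is positive and your parent is negative, your data say nothing about redundancy. Repeat the knockout in an expressing line, or introduce FASTKD2 into HAP1 and compare with empty vector. Also note that knocking out any other FASTK gene in that stock leaves two members missing.

If your parent is positive, confirm that the clones lost the protein and blot the relatives again, since they can go up or down. An increase would suggest a compensating partner to test with a double knockout.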